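A marker earns the name "specific" from a limited survey, and cells outside that survey may share it. In the mouse abdominal cavity, CD115 is often read as identifying macrophages, yet apparent dendritic cells carry it too. The macrophage count stays inflated until another stain, RELMα, divides the mixture.

**Exercise**

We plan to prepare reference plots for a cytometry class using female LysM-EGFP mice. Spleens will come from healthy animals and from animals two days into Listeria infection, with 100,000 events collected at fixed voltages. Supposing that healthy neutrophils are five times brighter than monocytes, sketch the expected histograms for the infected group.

**Solution**

Copying the healthy pattern would extend a distinction beyond its survey, where other cells may meet the same criterion. High EGFP corresponds to CD115, and monocytes to the unexpected dendritic cells. The analogy only raises doubt, but convergence is known in this infection. Two separate peaks would teach students a gate that misclassifies cells.

Draw largely overlapping histograms, with a ratio of medians approaching one. Brightness names a cell type only where that reading has been independently checked. For the real plots, gate CD11b-positive cells into Ly6G-positive neutrophils and Ly6G-negative, Ly6C-high monocytes. Compare each with its healthy baseline to learn whether monocytes brighten, neutrophils dim, or both.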